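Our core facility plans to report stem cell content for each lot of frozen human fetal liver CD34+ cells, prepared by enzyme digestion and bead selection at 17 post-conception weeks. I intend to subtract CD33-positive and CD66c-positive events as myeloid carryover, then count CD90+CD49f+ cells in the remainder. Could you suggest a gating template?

That report would make good lots look heavily contaminated and could understate their stem cell content. A large proportion of these CD34+ cells express CD33 and CD66c themselves, and such staining does not prove myeloid commitment.

Build the template from live singlets through CD34+CD38−CD45RA− to CD90+CD49f+, displaying CD33 and CD66c individually for information. Excluding on either would be acceptable only after finding negligible loss from that final gate in two donors and checking recovery from a small pilot depletion. Issue your lot counts without the subtraction.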